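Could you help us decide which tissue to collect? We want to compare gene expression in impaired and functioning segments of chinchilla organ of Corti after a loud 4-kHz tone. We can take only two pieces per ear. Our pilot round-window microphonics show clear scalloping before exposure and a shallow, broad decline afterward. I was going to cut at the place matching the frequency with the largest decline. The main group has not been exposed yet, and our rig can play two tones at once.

Your expression comparison depends on locating the injury, and the single-tone response mixes too many places to guide a blade.

1. Before and after exposure, record a 30 dB SPL probe with and without a 55 dB SPL suppressor from another speaker. Take the vector difference at the probe frequency.

2. Sweep with the suppressor fixed at 2.1 times the probe. Expect a difference about 8 dB smaller than the whole microphonic. Closely spaced tones isolate mutually cancelling currents and leave one about 18 dB smaller at 4 kHz, so further losses easily sink into noise. Your scalloping does not imply otherwise.

3. Collect about 13 times your normal averages, and use only points starting at least 6 dB above noise.

4. Convert the suppressor frequency of the deepest loss to distance with a chinchilla frequency-place map. A loss with a 6.3-kHz suppressor and 3-kHz probe means cutting at the 6.3-kHz place. Using the probe frequency would put your sample an octave too apical.

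5. Take comparison tissue where the difference stayed stable.

This mapping has had little validation, so confirm both sites with compound action potential thresholds before dissecting.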